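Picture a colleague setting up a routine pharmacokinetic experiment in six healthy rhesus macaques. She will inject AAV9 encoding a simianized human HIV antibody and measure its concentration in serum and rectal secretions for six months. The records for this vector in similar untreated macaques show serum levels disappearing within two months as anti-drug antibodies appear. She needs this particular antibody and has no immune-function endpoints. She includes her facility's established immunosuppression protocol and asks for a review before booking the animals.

Her plan is appropriate. Immunosuppression is premature when the only argument for it is that an antibody has foreign variable domains. A mouse–rhesus chimera, for instance, can sometimes be expressed for months without help, so an untried one deserves a small drug-free pilot.

Her antibody is not untried. Its records already show loss of expression with anti-drug antibodies (ADA) in comparable macaques, a common outcome for vectored, simianized human HIV antibodies. Another untreated group would spend animals on an answered question. The persistence of an unrelated antibody does not outweigh evidence about her own, whatever causes the difference.

The other remedies offer her little. Changing clones would defeat the purpose of the experiment, and the frameworks are already simianized. Immunosuppression is the reasonable remaining choice, and she has no immune-function endpoint for it to compromise.

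She should carry out the work in the ordinary way.

1. Enroll AAV9-seronegative animals, and collect baseline serum, secretions, blood counts and chemistry.
2. Start the facility's regimen at its specified time relative to vector dosing, under veterinary supervision.
3. Give the planned intramuscular dose, keeping the vector lot and injection sites consistent among animals.
4. Collect serum and secretions on schedule, measuring the expressed antibody and ADA as she would in any such pharmacokinetic experiment.
5. Provide the drug-level and health monitoring that the regimen normally requires, and record any dose changes or taper dates.
6. Plot each animal's concentrations over time with the treatment period marked, and report the results as exposure obtained under that regimen.

The review should approve the protocol as written, with no preliminary experiment added. She can book the six animals and proceed with immunosuppression.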